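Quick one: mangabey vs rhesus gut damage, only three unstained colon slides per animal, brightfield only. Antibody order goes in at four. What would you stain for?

I'd order claudin-3, myeloperoxidase (MPO) and an E. coli antibody, one per slide. Together they show whether the barrier is broken, whether the tissue is responding and whether bacterial products are getting in.

1. Claudin-3 shows epithelial continuity, so make it your main comparison. Score the percentage of epithelial length lacking staining, excluding folds and obvious handling tears.
2. MPO shows mainly neutrophils, which help distinguish real breaches from artefacts when clustered at a gap. Count positive cells per square millimetre of lamina propria. The Dako rabbit polyclonal is widely used in monkey tissue.
3. Rabbit polyclonal anti-E. coli detects translocated material, including that from related enterobacteria. Measure positive area in lamina propria only, using luminal bacteria as an internal positive control. An LPS core monoclonal is a fallback if your lab already has it working.

Read MPO and LPS against healthy animals of the same species, and don't rank species on raw levels. In healthy African green monkeys, both can match some chronically SIV-infected rhesus despite intact epithelium. Mangabeys may or may not share that baseline.

Before four, check that each antibody is in stock and validated for paraffin sections, assuming that's what you have. Look for published rhesus use for the two host markers. Mangabey validation may be missing, so use intact epithelium and neutrophils within vessels to confirm reactivity. Add an HRP polymer kit matching the antibody host, plus DAB, if you're short.

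Optimise on spare colon, and run your negative controls there too. Start with citrate pH 6 retrieval and three dilutions around the supplier's recommendation. Block endogenous peroxidase thoroughly, especially for MPO. Then stain both species together for each marker and score blind. A light haematoxylin counterstain will show enough architecture to save spending a slide on H&E.

If your question is more about epithelial repair than translocation, swap E. coli for Ki-67 and score well-oriented crypts. I'd only attempt double staining if it's already routine in your lab, since you have no slides for a repeat.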